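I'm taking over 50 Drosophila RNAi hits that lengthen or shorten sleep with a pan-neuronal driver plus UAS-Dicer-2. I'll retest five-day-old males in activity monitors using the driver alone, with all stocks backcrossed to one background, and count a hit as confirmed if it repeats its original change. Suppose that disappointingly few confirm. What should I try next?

Genetic background is everyone's first suspect with sleep, but the backcrossing addresses that. The larger change is that discovery uses an enhancer and confirmation doesn't, with a trait that can move either way. Taking an enhancer away may leave partial loss where there was severe loss, and spare some cells entirely. Either might produce an opposite effect.

Extra Dicer-2 deepens knockdown, and my driver covers both sleep-promoting and wake-promoting neurons. My "unconfirmed" pile could therefore mix faded hits with strong contrary ones, and I'd be calling them all false positives. A few dye-uptake hits do reverse between RNAi-enhanced and wild-type worms, for reasons not established. In flies it's only a suspicion.

Before adding replicates, then, I'd reanalyse with two-sided tests. Next I'd run age-matched flies with and without Dicer-2 together, each against its own controls, and plot the log2 effects against each other with both zero axes drawn. I'd expect many to shrink, but would reserve a class for lines whose confidence intervals exclude zero in opposite directions, and repeat those from new crosses.

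For each survivor I'd weaken the knockdown while keeping Dicer-2 and the driver, perhaps with a less effective hairpin. If depth explains the flip, that should restore the driver-alone direction. If it doesn't, I'd compare drivers restricted to different groups of neurons.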